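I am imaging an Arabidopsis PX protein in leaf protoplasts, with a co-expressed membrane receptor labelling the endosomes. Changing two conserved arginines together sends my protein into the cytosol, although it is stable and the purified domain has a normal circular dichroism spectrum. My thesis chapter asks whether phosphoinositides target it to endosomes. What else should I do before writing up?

Writing "lipid-dependent" now could credit lipids with a protein partner's work, since a folded domain can still lose a contact. In TKS5, the usual PX double mutant combines R42A, which removes detectable lipid binding but barely affects recruitment, with R93A, which largely spares lipid binding but abolishes MT1-MMP association and recruitment.

Most importantly, change your arginines individually. Test full-length and domain-only versions for lipid binding and co-immunoprecipitation with endosomal candidates, including your labelling receptor. Look for variants that keep one activity and lose the other, checking blank strips against liposomes.

Measure their intensity within segmented endosomes while holding construct and receptor levels steady. Then follow the wild type during acute PI3P depletion, using probes to confirm that your inhibitor works in protoplasts and spares another lipid. If a receptor associates, remove its cytosolic tail in a null background so that native receptor cannot compensate.

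Claim two inputs only if these approaches agree. Your domain needs its own assignments and may not separate cleanly. Until then, write that an intact domain is required.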